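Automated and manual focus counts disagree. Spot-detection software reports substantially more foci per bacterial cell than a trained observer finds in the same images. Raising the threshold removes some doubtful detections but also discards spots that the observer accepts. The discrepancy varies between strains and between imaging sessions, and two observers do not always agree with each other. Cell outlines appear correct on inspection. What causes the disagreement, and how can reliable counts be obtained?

Most likely, the software is counting noise and uneven cytoplasmic fluorescence as foci, while observers apply their own shifting cutoffs. When dim foci overlap with noise, no threshold separates them cleanly. Differences in expression and illumination then move the effective cutoff between strains and sessions. A second possibility is that single foci are being split.

To distinguish these, overlay the detections on raw images. Scattered detections indicate background, whereas tight pairs indicate splitting, which is fixed by merging maxima within about 250 nm. Also analyse cells expressing the free fluorophore at similar brightness, where nearly every detection is false. An untagged strain tests only autofluorescence.

For reliable counts, filter at the spot scale (a Gaussian sigma of about 100 to 130 nm), fit candidates on the raw image, and accept them by width and amplitude relative to each cell's own noise. Choose a cutoff giving perhaps 0.05 false foci per control cell, then freeze it. Check sensitivity by adding simulated spots to control images, since observers can miss real foci. Keep acquisition settings fixed, include a reference strain each session, and confirm that strain differences survive modest threshold changes.

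If overlap remains severe, try exposures of 200 to 500 ms to blur diffusing protein, or report a continuous measure such as the fraction of cellular fluorescence in the brightest spot.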